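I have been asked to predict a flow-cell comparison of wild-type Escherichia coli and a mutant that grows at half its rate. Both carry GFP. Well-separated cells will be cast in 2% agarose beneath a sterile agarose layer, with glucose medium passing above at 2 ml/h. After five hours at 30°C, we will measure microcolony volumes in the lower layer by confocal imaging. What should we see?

Slow flow and a feeble mutant make me pause, since an image credits a structure with whatever happens to lie against it. On bare glass, drifting cells settle among attached ones and can disguise much of a mutant's defect.

But that requires cells that are free to arrive and settle. These are locked in a gel whose pores are too small to admit others. Each microcolony consists of its founder's descendants.

I expect clearly smaller mutant colonies, since they get roughly half as many doublings. There is no loose population to flush out of the measured layer, so I will image at the growth flow rate and compare volumes directly.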